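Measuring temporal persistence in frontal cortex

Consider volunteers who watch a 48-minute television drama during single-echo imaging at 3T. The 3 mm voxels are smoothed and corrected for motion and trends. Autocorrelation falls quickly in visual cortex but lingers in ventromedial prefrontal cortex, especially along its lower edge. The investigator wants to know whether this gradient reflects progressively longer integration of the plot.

The lower edge is also where signal is usually poorest. If its noise were white, the long estimates would be conservative. After smoothing, however, the remaining noise may be mostly slow, so deteriorating signal can imitate lengthening integration. Evidence differs among laboratories, and each dataset needs its own test.

Fit each voxel's autocorrelation, over roughly 100 seconds, with a·exp(−bt) + c. Decay time is ln[a/(0.1 − c)]/b, and fits with c ≥ 0.1 are flagged as never crossing. Next calculate temporal signal-to-noise ratio (tSNR), the mean before denoising divided by the temporal standard deviation.

The decisive steps are to plot decay against tSNR, regress tSNR out, and correlate the residual map with one prepared separately from an independent acquisition. A gradient that vanishes cannot be distinguished from signal quality. One that recurs is reproducible, though not necessarily neural.

Finally, repeat the visual cortex comparison with tSNR-matched voxels, and vary the threshold, smoothing and filtering. Emphasize regional order, because absolute durations can differ by a factor of two.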